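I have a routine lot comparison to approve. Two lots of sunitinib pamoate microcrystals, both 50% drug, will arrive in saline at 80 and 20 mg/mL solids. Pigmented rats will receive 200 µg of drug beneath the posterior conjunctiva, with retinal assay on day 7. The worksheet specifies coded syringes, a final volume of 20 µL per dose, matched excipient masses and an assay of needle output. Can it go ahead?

Equal doses from unequal stocks make me think about how far each deposit will extend. A more scattered deposit can lose more to its surroundings before reaching its target. For these crystals, large, dilute blebs can yield severalfold lower retinal levels, probably because they meet more conjunctival blood and lymph vessels. That could make a sound lot look inferior.

For that to happen, though, the injected volumes must differ. Each dose contains 400 µg of solids, so it takes 5 µL of one stock or 20 µL of the other, and the worksheet brings both to 20 µL. The eyes will receive the same volume at the same concentration.

Stock strength therefore gives neither lot an advantage. I will approve the plan as written.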